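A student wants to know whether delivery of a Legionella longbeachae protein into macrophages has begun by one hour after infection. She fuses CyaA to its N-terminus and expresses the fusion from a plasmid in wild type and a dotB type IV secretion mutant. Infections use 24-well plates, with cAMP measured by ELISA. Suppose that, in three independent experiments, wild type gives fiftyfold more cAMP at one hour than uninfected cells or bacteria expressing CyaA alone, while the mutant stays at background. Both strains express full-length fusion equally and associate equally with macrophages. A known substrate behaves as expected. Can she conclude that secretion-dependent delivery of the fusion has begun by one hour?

Let's start with what produces the signal. The CyaA catalytic domain needs calmodulin for substantial activity, and bacteria lack it, so a fiftyfold rise in cAMP suggests that the fusion has reached host cytosol. We then ask whether anything else could give this pattern.

Macrophages might make their own cAMP in response to infection, perhaps specifically to bacteria with a working secretion system. But wild type expressing CyaA alone provides that stimulus and stays far below the fusion, which also shows that the reporter does not get across by itself. The fusion might leak from damaged bacteria or meet calmodulin during sample extraction. However, the usual acid or heat extraction stops the enzyme, and the dotB mutant carries just as much full-length fusion through the same processing without giving a signal.

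Could the mutant be negative for a trivial reason? Equal expression and equal association remove the obvious ones. Association is not quite uptake, and the strains may traffic differently once inside, but bacteria in either compartment remain separated from calmodulin by a membrane. We would need wild type to both release the protein and breach its vacuole within an hour, while somehow sparing CyaA alone, which is far less plausible than translocation. Differences in intracellular replication are negligible this early, and the known substrate shows that the assay behaves properly.

As for timing, cAMP measured at one hour must have been made by then, so we need no time course to set that upper bound. Plasmid expression and the tag could make delivery differ from that of the native protein, but her claim concerns the fusion.

With the result reproduced in three independent experiments, we are left with little risk of an artefact. She can conclude that Dot/Icm-dependent delivery of the fusion has begun by one hour.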